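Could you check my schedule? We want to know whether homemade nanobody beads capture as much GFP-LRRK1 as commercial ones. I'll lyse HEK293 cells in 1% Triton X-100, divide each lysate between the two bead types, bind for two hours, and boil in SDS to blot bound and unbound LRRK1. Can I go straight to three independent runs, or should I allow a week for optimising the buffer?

Variable transfection would normally be the worry, but splitting each lysate removes it from the comparison. I did stop at your use of yield to judge a preparation, because an enzyme can be collected in full and still have lost much of its function. LRRK1 behaves that way in 1% Triton, and people assaying it on beads need 0.3% CHAPS or 1% digitonin to avoid underestimating its activity.

Your kinase may well be weakened too, but that can't change your answer. The beads recognise GFP, recovery from Triton is normal, and you denature everything before measuring it. Active and inactive molecules count equally on your blot.

Skip the extra week and keep the Triton. Do the three runs, and compare the fraction of LRRK1 captured within each pair.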